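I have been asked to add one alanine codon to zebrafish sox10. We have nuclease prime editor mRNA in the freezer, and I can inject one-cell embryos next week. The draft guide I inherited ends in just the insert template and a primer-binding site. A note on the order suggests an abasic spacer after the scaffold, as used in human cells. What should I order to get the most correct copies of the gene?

First I'll put about 13 nt of homology between scaffold and insert template, turning this springRNA into a pegRNA. That should give several times more exact insertions, probably because annealing sets the second junction, which end joining often botches.

The spacer would curb scaffold copying, but in embryos those alleles don't detectably become exact ones. My edited reads could look cleaner while I gained nothing usable. Few loci have been tested, so I'll sequence about ten embryos individually and judge by exact reads over all reads.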